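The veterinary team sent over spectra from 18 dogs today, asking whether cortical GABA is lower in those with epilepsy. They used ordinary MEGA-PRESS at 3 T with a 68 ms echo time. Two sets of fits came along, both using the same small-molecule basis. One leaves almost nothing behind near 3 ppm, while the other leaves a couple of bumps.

Those bumps may belong in the residual. With macromolecules unmodelled, GABA can widen until it swallows both them and an unrelated 3.2 ppm signal, making the neater fit worse at distinguishing dogs. I will draw each mean GABA component and baseline over the mean spectrum. I will keep the version that stays off 3.2 ppm without raising its baseline beneath 3.0 ppm, and label the result GABA+, since it includes macromolecules. Eighteen dogs cannot support a useful comparison of grey matter correlations, and this reasoning comes from human data, so I need to see the shapes myself.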